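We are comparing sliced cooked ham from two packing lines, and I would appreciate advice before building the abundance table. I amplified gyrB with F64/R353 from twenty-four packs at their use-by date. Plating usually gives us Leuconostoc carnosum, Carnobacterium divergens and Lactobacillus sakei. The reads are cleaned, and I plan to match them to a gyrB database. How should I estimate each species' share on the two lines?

Add parE to that database first. Your primers amplify this paralogue too, and it provides most Leuconostoc and Carnobacterium reads. Matching only gyrB would shrink their counts severalfold while costing L. sakei only about a third of its reads, distorting both profiles.

Label the references by species and gene, and assign against them together. Each species' share is its gyrB plus parE reads divided by all reads of both genes in that pack. Do not halve species that yield both. Treat the shares as approximate, and check them with a mock community.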